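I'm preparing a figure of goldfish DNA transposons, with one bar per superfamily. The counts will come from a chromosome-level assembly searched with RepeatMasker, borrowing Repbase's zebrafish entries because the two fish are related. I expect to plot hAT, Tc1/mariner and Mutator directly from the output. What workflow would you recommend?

Make each family earn its place in a bar. The supposedly autonomous zebrafish Mutator entries you are borrowing don't match Mutator transposases, yet every goldfish hit to them will be called Mutator.

Search each consensus, translated in six frames, against trusted transposases spanning the superfamilies, excluding the tested entries. Use withheld intact and decayed Mutator elements as controls. Assign families by their catalytic domain, and for those without one, try linking their termini to a validated family. Give unsupported hits their own "unconfirmed" bar. If no Mutator family survives, print "none confirmed" in its place.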